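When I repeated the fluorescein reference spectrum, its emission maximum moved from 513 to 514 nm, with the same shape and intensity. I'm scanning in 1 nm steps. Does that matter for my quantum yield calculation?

No, it doesn't matter. A 1 nm shift is a single step of your scan, and the top of the fluorescein band is flat enough for slight noise to decide which point comes out highest. Both 513 and 514 nm are normal for fluorescein in dilute base. The quantum yield calculation uses the integrated area under the emission spectrum, so with the same shape and intensity you'll get essentially the same answer from either scan.

Integrate both over the same range and use the mean. Areas within a couple of percent are good repeatability, well inside the roughly 10% uncertainty typical of a relative quantum yield.

As you carry on with the calculation, these are the things that do affect the result:

1. Keep the absorbance below about 0.1 in a 1 cm cell, ideally nearer 0.05, because fluorescein readily reabsorbs its own emission. Use the absorbance at the excitation wavelength, and zero carefully, since an error of 0.002 at 0.05 is already 4%.
2. Use fresh fluorescein in 0.1 M NaOH, where it is present as the bright dianion. Accepted yields run from about 0.89 to 0.95, so state which you used.
3. Measure sample and reference with the same excitation wavelength, slits and detector settings. Exciting at about 470 nm, if your sample absorbs there, lets you collect the whole fluorescein band clear of scattered light.
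4. Subtract the solvent blank and apply the instrument's emission correction, especially if your sample emits in a different region.
5. If the solvents differ, multiply by the square of the sample solvent's refractive index divided by the square of the reference's.

For a value you plan to publish, measure four or five dilutions of each, plot integrated emission against absorbance, and use the ratio of the slopes. Otherwise, the reference spectra you already have are fine to use.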